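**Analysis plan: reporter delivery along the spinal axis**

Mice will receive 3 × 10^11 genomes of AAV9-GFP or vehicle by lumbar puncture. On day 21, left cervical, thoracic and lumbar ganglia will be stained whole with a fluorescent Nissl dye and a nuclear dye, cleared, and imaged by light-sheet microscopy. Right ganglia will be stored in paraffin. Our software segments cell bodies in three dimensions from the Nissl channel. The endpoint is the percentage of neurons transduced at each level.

**Detection.** Every volume will be searched twice, because intense expression at this dose can leave neurons without Nissl signal and therefore invisible to the software. After blinded Nissl segmentation, we will inspect unsaturated GFP volumes for unsegmented bodies with neuronal size, shape and a nucleus. Doubtful objects will be listed separately. Clumps of small nuclei will be logged but excluded, since they may be satellite cells occupying a dead neuron's place.

**Calculation.** Vehicle ganglia will define one GFP cutoff. For each animal and level, we will report both 100 × P/N and 100 × (P + A)/(N + A), where N counts segmented neurons, P their positives, and A recovered positives. The adjustment has not been validated. A second neuronal marker on paraffin sections will help check for neurons lacking both signals.

**Pathology.** Right ganglia will be stained with hematoxylin and eosin and graded blind as normal, showing increased mononuclear cells, or containing nodules replacing one or several neurons. Neuronal counts and sizes will be compared with vehicle.

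**Interpretation.** At levels with lesions, the endpoint will be labeled as a percentage of surviving neurons.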